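A well coated with a trace of damaged DNA can report less repair activity as more nuclear extract is added. The extract supplies the repair enzyme, but also other proteins that probably cover its substrate. Adding unrelated decoy DNA raises the signal, although purified enzyme needs no such help.

Hairpin adapters used in sequencing must be cut open before amplification. The USER II enzymes manage this with adapter alone, but perform poorly in a completed, heat-treated ligation, probably because of an unknown carried-over inhibitor. Column purification into fresh buffer restores most of the cutting.

Each loss travels with the sample, so repetition reproduces it.

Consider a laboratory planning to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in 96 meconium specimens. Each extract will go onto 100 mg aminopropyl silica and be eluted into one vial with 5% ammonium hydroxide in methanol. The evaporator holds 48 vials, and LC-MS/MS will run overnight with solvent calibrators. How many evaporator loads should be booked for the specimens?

An answer of two assumes that each vial is fit to measure. Like the nuclear extract and the ligation, however, this eluate contains much besides its target. Its meconium impurities probably depress a response that remains intact in the calibrators, making mildly positive specimens look negative. There is no substrate here to protect with a decoy, so purification is the example to follow.

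The sorbent's own behaviour dictates how. Ammonia dissolved in acetonitrile, unlike ammonia in methanol, displaces EtS without EtG or the impurities. Collect that fraction in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Only then wash out the impurities with 1 mL of 1% formic acid in methanol, which EtG withstands. Rinse with methanol, dry, and release EtG with 1 mL of 3% formic acid in methanol. Mixing the wet fractions forms signal-suppressing ammonium formate, so evaporate two vials per specimen. Book four loads, plus space for calibrators prepared in meconium.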